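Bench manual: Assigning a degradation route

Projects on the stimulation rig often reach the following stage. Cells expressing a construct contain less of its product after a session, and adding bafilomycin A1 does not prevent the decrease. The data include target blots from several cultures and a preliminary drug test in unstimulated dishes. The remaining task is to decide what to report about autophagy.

Reporting "autophagy-independent" now could dismiss the responsible pathway. Stimulation can bring LC3-II in bafilomycin-treated cells almost back to vehicle levels, which an unstimulated test cannot reveal. Steps 1 and 3 matter most.

1. Test the drug during stimulation. Cross vehicle or bafilomycin with sham or stimulation to make four arms. Use construct-expressing cells, plus empty-vector cells if possible, because overexpression can alter the response.
2. Leave the drug on throughout, so that washout cannot explain a change. In a six-hour exposure, stimulate for the last two hours.
3. Harvest all dishes as the current stops. Waiting could let markers accumulate again and conceal a lapse.
4. Blot the target and LC3-II, normalizing to a loading control. Treat p62 only as support, because its smaller shift is easily missed.
5. Confirm that the drug raises LC3-II in shams. Then calculate R = (stimulated bafilomycin − stimulated vehicle) / (sham bafilomycin − sham vehicle). This is the fraction of the drug's LC3-II effect that remains. If R is well below one, given replicate variation, the block is unverified.
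6. Investigate a low R, since it could reflect resumed degradation, reduced autophagosome formation, inactivated drug or injured cells. Check viability and read lysosomal acidity with a pH-sensitive probe. To detect inactivation, stimulate cell-free medium containing the drug and apply it to fresh cells.
7. Adjust the dose, or try lysosomal protease inhibitors or ATG7 depletion. Validate each on the running rig, because target loss argues against a pathway only when its block holds.

This interference has been described by one laboratory, its mechanism is unproven, and steps 6 and 7 are reasoned but untested. A low R does not prove autophagic clearance. If R is near one in your cells, interpret the inhibitor comparison as usual.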